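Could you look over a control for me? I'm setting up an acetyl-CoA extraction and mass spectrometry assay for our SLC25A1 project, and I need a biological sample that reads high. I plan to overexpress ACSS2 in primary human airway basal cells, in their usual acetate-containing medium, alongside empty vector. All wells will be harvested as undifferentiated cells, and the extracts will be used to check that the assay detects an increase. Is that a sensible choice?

Yes, ACSS2 raises total acetyl-CoA in these cells, and that is the only outcome you need. Trouble comes when it is used with acetate to rescue ciliated differentiation after SLC25A1 knockdown, which it worsens. That job takes SLC13A5 plus citrate. Your cells will be extracted before they differentiate, so the problem doesn't touch this control.

Match viral load between ACSS2 and empty vector, quench and extract both quickly in the cold, add an internal standard, and normalize to cell number. Keep your usual medium and run the ACSS2 samples as your positive control.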